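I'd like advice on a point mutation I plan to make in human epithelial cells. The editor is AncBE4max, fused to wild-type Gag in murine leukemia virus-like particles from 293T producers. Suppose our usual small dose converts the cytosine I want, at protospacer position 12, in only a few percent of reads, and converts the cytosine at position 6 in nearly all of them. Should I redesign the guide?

Yes, choose a guide that places your cytosine at about positions 4 to 8. Native Gag coding sequence can limit editor supply from human producers, so generally weak editing would justify measuring particle content. Here, nearly complete conversion at position 6 shows that ample active editor arrives. Position 12 lies outside the usual window, and recoding Gag leaves the protein, and hence that preference, unchanged. Keep your backbone and test repositioned guides, checking for bystander edits. If no suitable PAM exists, switch to an editor with a different PAM requirement or window.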